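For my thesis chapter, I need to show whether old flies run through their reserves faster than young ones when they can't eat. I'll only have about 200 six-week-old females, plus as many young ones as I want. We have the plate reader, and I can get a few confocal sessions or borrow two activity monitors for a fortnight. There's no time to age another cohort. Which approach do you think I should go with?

Use the plate reader to measure triglyceride and glycogen over a starvation time course. That measures depletion directly, whereas monitors give you survival and activity, and confocal imaging samples only part of the store.

First, starve about 20 flies of each age on 1% agar to choose time points that precede appreciable death. Something like 0, 12, 24 and 36 hours is a reasonable starting guess. Six replicates of five flies at four times uses 120 old females. Run week-old females alongside, matched for mating status and start time, with each replicate in its own vial.

Collect only living flies, weigh them, snap freeze and store at -80°C. Homogenise each group in about 100 µl of cold PBS with 0.05% Tween, reserve some for protein, and heat the rest at 70°C for ten minutes. Assay both stores, subtracting free glycerol and free glucose. Practise on young flies first to get dilutions within the standard curves.

Test the age by time interaction, reporting both amounts per fly and percentages of starting stores, since the ages may start differently. Avoid relying on protein normalisation, because protein can fall too. Eggs also hold reserves, so describe the results as whole-body depletion.

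If your spares survive, put 32 of each age in the monitors to see whether faster depletion accompanies greater activity or earlier death.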